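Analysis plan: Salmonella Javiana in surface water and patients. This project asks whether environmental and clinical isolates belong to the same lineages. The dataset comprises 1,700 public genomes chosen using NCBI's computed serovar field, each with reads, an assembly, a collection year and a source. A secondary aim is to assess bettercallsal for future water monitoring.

Membership will be established before sources are compared. Precomputed SeqSero2 results can differ systematically from local ones, so an unnoticed relative could appear both as a source-specific lineage and as the bulk of bettercallsal's failures. We provisionally allow for several percent, although support for that figure is slim.

**Typing.** All isolates will undergo local SeqSero2, bettercallsal (reads) and SISTR (assemblies). Stored calls and SISTR's antigen, cgMLST and overall outputs will remain distinct. Each pairwise agreement equals identical calls divided by isolates compared. Discrepancies will be classified by replacement serovar and antigen, with incomplete formulas separate. Multiple bettercallsal serovars accompanied by SISTR warnings will trigger removal as probable mixtures.

**Adjudication.** Trees of the affected locus (fliC, fljB or rfb) will include undisputed Javiana and references for each replacement. Allele profiles and pangenome content will be clustered independently. Reassignment requires agreement among local calls, locus tree and clustering. A dissenting cgMLST label will not block it, since nearest-reference naming can overlook antigen differences.

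**Reporting.** Divergence alone will exclude nothing. Groups supported for renaming only by similarity will be included and omitted in parallel analyses. Tool performance will be stated as concordance, with serological confirmation where feasible.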